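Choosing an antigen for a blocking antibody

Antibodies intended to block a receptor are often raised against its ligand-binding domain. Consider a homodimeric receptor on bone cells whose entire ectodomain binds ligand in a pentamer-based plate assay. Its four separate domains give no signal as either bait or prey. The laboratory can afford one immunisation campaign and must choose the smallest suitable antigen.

The choice depends on a map that these plates cannot supply. A homodimer's isolated domain may fail in both orientations while retaining its affinity, so defaulting to a larger antigen could waste antibodies on irrelevant surfaces.

First examine all four domains by surface plasmon resonance. Capture them and the entire ectodomain at equal molar density, inject freshly gel-filtered monomeric ligand across 0.1 to 10 times the intact KD, and subtract a tag-only reference. Choose the domain with specific, saturable, near-intact binding. Success is not assured. If none qualifies, check folding and oligomeric state before considering paired or dimerised antigens.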